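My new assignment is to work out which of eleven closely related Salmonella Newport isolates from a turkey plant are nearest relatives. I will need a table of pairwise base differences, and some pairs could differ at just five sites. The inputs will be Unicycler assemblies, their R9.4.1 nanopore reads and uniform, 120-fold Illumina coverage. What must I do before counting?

The usual first move would be to correct each assembly with NextPolish and the Illumina reads alone. In Newport assemblies like these, that leaves a few dozen errors, enough to swamp five real differences. Running the nanopore polisher medaka first raises errors into the low thousands, yet only a handful survive NextPolish. Even those could affect my closest pairs, so I won't overinterpret tiny distances. I will run medaka once with my basecaller's model, run NextPolish four times, and then count differences outside repeats and other unreliable regions.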